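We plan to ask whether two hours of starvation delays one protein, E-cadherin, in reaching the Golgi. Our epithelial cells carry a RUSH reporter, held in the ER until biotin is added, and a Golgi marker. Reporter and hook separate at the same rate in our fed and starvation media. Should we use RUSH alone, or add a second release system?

**Best answer:** Starvation fragments the Golgi, but your marker will let you follow the pieces.

The subtler issue is that every measurement passes through one preliminary step, and a fault there would repeat itself each time. Two stains of a blood culture can likewise both miss yeasts, possibly because the sampled drops contain none. With RUSH, starvation might slow unhooking, so even several delayed cargoes cannot establish a general export defect.

That explanation requires release to differ between conditions, and yours doesn't. You are also asking about just one cargo.

Use RUSH alone. Add biotin in each condition's own medium, image every minute until Golgi intensity peaks, and compare half-times, starting with about 20 cells per condition and three independent experiments.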